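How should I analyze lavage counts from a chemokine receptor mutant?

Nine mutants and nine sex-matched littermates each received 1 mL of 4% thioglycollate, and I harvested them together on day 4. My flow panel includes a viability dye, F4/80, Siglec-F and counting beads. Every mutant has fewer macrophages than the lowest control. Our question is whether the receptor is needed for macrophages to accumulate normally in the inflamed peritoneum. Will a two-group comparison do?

Yes, it will. Late thioglycollate counts cause trouble when equal totals are taken as proof of normal migration. Cells that move poorly might both enter and leave slowly, leaving no visible difference, and that possibility is tested with a brief LPS-triggered exit assay plus transwells. Your groups are plainly separated, so nothing has been canceled out, and accumulation is the very thing you are asking about. Go ahead with the ordinary analysis.

1. Apply the same gates to every sample, ideally without knowing the genotypes. Select live, single, F4/80-positive cells and remove Siglec-F-positive eosinophils, which also carry some F4/80.
2. Convert events to absolute numbers. Divide macrophage events by bead events, multiply by the number of beads added, and scale up from the stained aliquot to the whole lavage. Percentages alone would shift whenever another population changed.
3. Check your records for failed injections or poor fluid recovery, and apply identical exclusion rules to both groups.
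4. Average any replicate tubes so that each mouse contributes one value, then take natural logs.
5. Run Welch's t-test on those logs. Exponentiate the mutant-minus-control difference and its 95% confidence limits to get the ratio of geometric means with its interval. If you used both sexes, you can instead fit a linear model that includes sex.
6. Plot every animal on a logarithmic axis, and report the ratio, interval and group sizes.

If the interval lies below 1, state that mutants accumulate fewer peritoneal macrophages by day 4. Keep the wording at that level, because the count alone does not say whether the shortfall comes from monocyte supply, entry, survival or loss. Those would be questions for a follow-up on mechanism. The experiment you have already done answers the one you posed.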